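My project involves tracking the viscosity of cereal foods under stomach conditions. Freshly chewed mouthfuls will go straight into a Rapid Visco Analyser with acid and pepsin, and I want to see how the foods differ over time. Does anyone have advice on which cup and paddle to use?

The usual choice is the smooth cup, but there the paddle can sweep a cohesive mouthful around intact, so readings poorly represent the digest. Leave the standard paddle untrimmed and fix three evenly spaced vertical plastic baffles, 1 × 1 × 50 mm, to the wall. The lump then breaks against them in a gap of about 1 mm. Read comparative viscosity from the baseline, and retain the brief spikes, probably caught fragments, as a qualitative sign of disintegration. Validation is limited, so check free rotation and actual breakup in a pilot.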